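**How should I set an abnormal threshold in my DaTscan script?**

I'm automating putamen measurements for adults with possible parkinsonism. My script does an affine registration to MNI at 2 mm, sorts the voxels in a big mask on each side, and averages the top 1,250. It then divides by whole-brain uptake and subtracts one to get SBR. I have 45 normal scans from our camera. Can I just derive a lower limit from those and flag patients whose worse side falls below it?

**Best answer**

Change the hard-coded 1,250 first. A smaller head has a proportionally larger striatum, since striatal volume varies as roughly intracranial volume^0.4. Once your affine equalizes head sizes, that striatum is oversized, and 1,250 voxels skim off just its hottest part. Ordinary head-size differences can shift SBR by 10% or more, enough to let an early case pass.

Use this for every scan:

`DET = abs(np.linalg.det(A[:3, :3]))`

`N = round(1250 * DET**0.6)`

The matrix must run from native to template millimeters, with no voxel scaling folded in. Small heads should produce the big determinants. A typical DET of 1.4 gives about 1,530 voxels and 2.0 gives about 1,900, so leave plenty of room in your masks.

Now recompute everyone and derive your limit from the normals' worse sides. You could alternatively regress out DET, but that takes a large normal set from your camera, and I wouldn't trust a slope from 45.

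This hasn't been widely validated, so check that your normal range tightens and its correlation with DET drops. It probably won't reach zero.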